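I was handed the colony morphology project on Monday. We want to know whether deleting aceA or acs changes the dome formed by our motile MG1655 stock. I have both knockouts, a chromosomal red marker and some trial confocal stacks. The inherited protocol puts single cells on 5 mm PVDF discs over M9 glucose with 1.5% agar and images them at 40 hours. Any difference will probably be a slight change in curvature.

I need to delete *fliC* in the marked parent and remake both knockouts there before booking more microscope time. My first thought was that the agar would keep everything in place, but my cells are on PVDF, where they can still move, perhaps in a film of moisture. That would skew each dome differently, and averaging around the center could smear away the curvature I am looking for.

My strains will therefore be ΔfliC as the control, ΔfliC ΔaceA and ΔfliC Δacs. Should I also remove *flu* and *fimA*, since they switch on and off? No, losing flagellin is enough for repeatable symmetry, and losing adhesins might reshape the dome. Our question is metabolic, so I can spare the flagella.

I have no number for the improvement to expect. I will look at the old and new parents at 24 hours, checking for round outlines, matching profiles in different directions and agreement between independent cultures. Then I will pour 8 mL per 35 mm dish, keep imaging ages tight, and compare local slopes along the outer surface.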